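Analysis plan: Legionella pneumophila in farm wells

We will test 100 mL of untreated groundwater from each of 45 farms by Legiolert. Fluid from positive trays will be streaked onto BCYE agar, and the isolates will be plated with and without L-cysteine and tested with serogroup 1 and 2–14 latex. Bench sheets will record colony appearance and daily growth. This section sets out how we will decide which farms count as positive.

Some environmental L. pneumophila grow slowly and sparsely without cysteine, even on subculture, and also react with neither latex reagent. Both tests can therefore reject the same true positive. We will record isolates with this pattern and typical colonies as "presumptive L. pneumophila, identification pending." Because the pattern alone does not prove identity, we will run mip qPCR on tray fluid or duplicate MALDI-MS on a colony, requiring at least one score above 2.00. Identification by either method will make the farm positive. Untested isolates will remain presumptive and will not be counted as false positives.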